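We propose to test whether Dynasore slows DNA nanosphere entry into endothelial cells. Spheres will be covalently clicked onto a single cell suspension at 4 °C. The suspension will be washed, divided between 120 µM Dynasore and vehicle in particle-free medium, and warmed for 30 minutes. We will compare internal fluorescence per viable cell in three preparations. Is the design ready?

Inferring one step's behaviour from an inhibitor's overall effect is risky if the inhibitor can also change an earlier step, since both changes appear in the result. Given beforehand, endocytosis inhibitors can reduce nanosphere attachment, even through synthetic anchors, and so exaggerate the apparent block of entry.

That requires attachment to take place after drug exposure. Yours is finished before the suspension is divided. Both arms inherit the same covalently attached load, and the medium supplies no more. Unequal loading therefore cannot explain a difference between them. Run the experiment as written, and report internal fluorescence with Dynasore as a fraction of vehicle.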